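When does a poor result belong to the protocol? Newly discovered RNA polymerases are commonly tried in the slightly alkaline buffer devised for the T7 enzyme. Those that peak in mild acid make little RNA there, and may be discarded despite being useful.

Membrane recording offers another example. Pretreating the supporting aperture with a silicone oil mixture works for pure lipid, yet can leave a lipid-polymer membrane leaky, perhaps by disturbing its seal. Without sharing any chemistry, both newcomers suffer under conditions chosen for a predecessor.

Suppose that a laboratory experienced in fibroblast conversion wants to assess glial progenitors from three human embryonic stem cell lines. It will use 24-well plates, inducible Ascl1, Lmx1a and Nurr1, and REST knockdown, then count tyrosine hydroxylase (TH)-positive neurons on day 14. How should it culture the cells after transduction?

The glia are the newcomers, and whatever the laboratory habitually feeds fibroblasts takes the place of the buffer or oil. Distance from a material's preferred conditions is easily mistaken for inability. In standard NDiff227 with CHIR99021, SMAD inhibitors and valproate, expect only 1–2% TH efficiency, which could condemn all three lines.

Although fibroblasts benefit from CHIR99021, glia need both a different base and fewer additives. Start 2 µg/mL doxycycline the day after transduction and continue it. On day 3, change to B27/Neurobasal with growth factors, leaving out the whole cocktail. Even a week of CHIR99021 is harmful. Expect around twelvefold better efficiency, though the evidence comes from one laboratory. For each new line, confirm the choice by crossing the bases with full cocktail, no CHIR99021 and no cocktail.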